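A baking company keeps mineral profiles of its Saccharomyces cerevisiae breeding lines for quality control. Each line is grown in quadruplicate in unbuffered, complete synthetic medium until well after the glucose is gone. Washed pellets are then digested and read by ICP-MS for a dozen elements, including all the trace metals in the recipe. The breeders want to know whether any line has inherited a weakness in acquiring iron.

The medium supplies molybdate, which this yeast does not need, and the reasoning starts there.

A pellet's composition reflects both supply and regulation. Well-fed cells may buffer essential elements, so faulty high-affinity iron uptake can leave Fe, Cu, Co, Mn and Zn looking normal. Ranking on those can therefore fail.

An unneeded element may be freer to move. Mo rises under iron limitation, for unknown reasons. Since iron uptake requires copper, copper shortage should raise it too, and it does. High Mo therefore first suggests iron deficiency from either cause.

Buffering does not always hold, and some laboratories see Fe or Cu drop. The rule must accept any of the three signals. With values normalized for biomass and plate, define Z = (line − reference median) / robust SD, and start by flagging Z(Mo) > 3.5, Z(Fe) < −3.5 or Z(Cu) < −3.5.

Mitochondrial failure, the chief alternative, also raises Mo, often with low K and Mn. Flagged lines thus need glycerol, chelator and iron or copper rescue tests.

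Evidence for the Mo-only pattern is narrow, so first verify it in this medium with a FET3 deletion and an iron-limited breeding line.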